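Dear student,

Glance at the last sample from a simulated digestion, and you might conclude that an oily formulation kept its drug dispersed throughout. Yet much of the drug can drop out within minutes and then partly return, possibly because early digestion products temporarily overwhelm the liquid.

You could similarly decide that resting yeast, living on labelled formate alone, hardly assimilate it. Their metabolites can hold less label after three days than after one, probably because starvation brings unlabelled reserves into circulation. Each process partly retraces its steps, so its finish misrepresents its course. Keep that in mind for your project.

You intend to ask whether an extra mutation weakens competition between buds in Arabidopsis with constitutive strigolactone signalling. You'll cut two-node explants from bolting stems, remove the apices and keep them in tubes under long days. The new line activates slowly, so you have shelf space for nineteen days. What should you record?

Nineteen days gives an imbalance time to develop and to fade, and a faded imbalance looks like one that never existed. The length gap between your buds corresponds to the missing drug or the accumulated label. In some related lines it often shrinks, because the dominant branch stops and its neighbour is released. Final lengths could then persuade you that the mutation weakens competition when inhibition was strong.

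Please accept two good branches as evidence of weak competition only when you have seen them growing together. I can't offer one best sampling time, as I might for the drug or the yeast, since starting time and growth duration can vary separately. Record both lengths daily, and mark when each bud exceeds about 2.5 mm/day, checking that cutoff against your curves. Report the longer bud's lag and top speed separately from competition. Then count, for each genotype, the explants whose buds grew together, those with one lasting winner, and those whose second bud started only as the first slowed.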